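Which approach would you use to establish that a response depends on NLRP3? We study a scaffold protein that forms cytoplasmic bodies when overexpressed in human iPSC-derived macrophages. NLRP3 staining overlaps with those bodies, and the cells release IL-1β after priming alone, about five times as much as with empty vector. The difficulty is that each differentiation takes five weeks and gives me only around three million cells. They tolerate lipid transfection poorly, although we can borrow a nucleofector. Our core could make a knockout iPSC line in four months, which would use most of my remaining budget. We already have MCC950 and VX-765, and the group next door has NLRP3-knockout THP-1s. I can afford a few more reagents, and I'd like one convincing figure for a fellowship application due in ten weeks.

I'd knock out NLRP3 directly in your macrophages by nucleofecting Cas9 protein with two or three synthetic guides. Start differentiating now, as the core's line would miss your deadline.

Split the harvest between NLRP3 and control guides, allow five to seven days, and confirm protein loss. Then compare scaffold with empty vector, using 25,000 cells per well. Include 1–10 µM MCC950, 1.5–6 µM CY-09 (which binds NLRP3 differently) and 20 µM VX-765, ideally from the onset of scaffold expression. Measure IL-1β, with TNF to check priming, across three differentiations staggered weekly.

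Loss of the fivefold increase with knockout is your figure, even if MCC950 fails. Clustering can make engineered mouse NLRP3 resist MCC950, probably by loosening its closed conformation, though endogenous human NLRP3 may differ. Stain the knockouts too, since protein bodies can trap antibodies.

Meanwhile, pilot nucleofection and both NLRP3 inhibitors on any spare cells. If editing disappoints, pair your inhibitor data with knockout versus parental THP-1s.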